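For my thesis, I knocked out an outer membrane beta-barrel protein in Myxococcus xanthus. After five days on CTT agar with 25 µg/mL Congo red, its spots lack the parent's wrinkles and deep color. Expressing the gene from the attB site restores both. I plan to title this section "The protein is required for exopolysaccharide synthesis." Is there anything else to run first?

Check whether the stain is harming your knockout. Envelope defects can make this usual dose inhibitory, producing abnormal spots despite normal exopolysaccharide. The attB copy would also restore resistance.

Count colonies from three dilution series on CTT with and without Congo red, correct for dilution, and compare the with-to-without ratios between strains. Then test 20 µg/mL trypan blue and 50 µg/mL calcofluor white individually in soft agar, confirming similar growth and a faint nonproducer control. If the knockout survives poorly but binds both normally, your heading should describe dye sensitivity without a detectable exopolysaccharide defect.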